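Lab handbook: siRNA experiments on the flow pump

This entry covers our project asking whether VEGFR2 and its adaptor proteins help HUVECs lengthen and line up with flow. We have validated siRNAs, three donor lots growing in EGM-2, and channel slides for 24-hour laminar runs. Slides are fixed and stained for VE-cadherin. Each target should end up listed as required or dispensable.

The usual choice is to perfuse with the culture medium's base, EBM-2, plus 2% serum. There, VEGFR2 knockdown leaves alignment and elongation intact, whereas in M199 it suppresses both, whether or not supplements are present.

1. Grow 100,000 cells/cm² on fibronectin for 48 hours to establish a monolayer.
2. Four hours before flow, divide control and knockdown slides between M199 and EBM-2, each with 2% serum. Run matched donors at 15 dyn/cm² so that only the base differs.
3. Include Tie-2 siRNA, because it should block both responses in either medium. Check for detachment in M199.
4. Fit ellipses to over 500 cells from at least five fields per channel. Record major/minor axis ratios and separate parallel and perpendicular fractions. Phosphorylation cannot substitute for these, since shear activates VEGFR2 even in EBM-2.
5. Test the medium-by-knockdown interaction on channel summaries before listing anything as dispensable, because this asks directly whether the requirement changes.

The medium effect rests on thin evidence, so estimate its size in our donor lots first.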